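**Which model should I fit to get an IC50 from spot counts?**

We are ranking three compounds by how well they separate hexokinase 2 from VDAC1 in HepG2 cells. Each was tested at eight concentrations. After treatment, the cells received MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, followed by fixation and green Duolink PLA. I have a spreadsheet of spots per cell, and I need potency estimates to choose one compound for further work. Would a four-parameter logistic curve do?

**Best answer:** Each number in your spreadsheet arose from antibody binding, ligation and amplification in cells that had first taken up MitoTracker. That loading can reduce the PLA spots detected. Uptake depends on membrane potential, so a compound that changes potential could change the loss along the dose series, shifting your IC50 and perhaps your ranking. A logistic curve is reasonable, but fit it to counts from cells without dye.

1. Seed parallel counting and localization coverslips for each condition in every independent experiment.
2. Keep MitoTracker off the counting set and its negative controls. Include primary antibody omission and, ideally, cells lacking one target.
3. Load the localization set alive at 500 nM for 30 minutes.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
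5. Take whole-cell stacks of the counting set, make maximum projections, and apply one threshold chosen from the negative controls. Divide total spots by nuclei.
6. Confirm location in single planes of the stained set, because projections can create false overlap. Exclude these cells from the fit.
7. Measure mitochondrial volume in the stained set, or area by immunofluorescence on additional coverslips if potential varies. If content changes, also report mean dye-free spots per cell divided by mean content per cell.
8. Fit dye-free counts against log concentration for each experiment, and compare the resulting IC50 values.

The evidence for interference is thin and supplies no correction factor for your spreadsheet. You can check it by imaging stained and unstained coverslips identically in every condition and calculating fractional loss as 1 − (stained ÷ unstained spots per cell). Your existing counts are usable only if that loss is small relative to the compound effects and similar throughout.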